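A pharmacologist would naturally assume that a nitric oxide donor, once decayed, does nothing. Yet S-nitrosocysteine aged in light and air can almost eliminate receptor responses in brain sections, probably through unidentified decomposition products. Judged against this control, a real inhibition by fresh donor could vanish or look like stimulation. In general, lacking the active ingredient does not make a preparation inactive.

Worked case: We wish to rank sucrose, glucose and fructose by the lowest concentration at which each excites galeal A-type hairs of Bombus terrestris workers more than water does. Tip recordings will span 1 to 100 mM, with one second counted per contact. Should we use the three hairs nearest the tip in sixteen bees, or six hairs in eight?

Water corresponds to the spent donor: it lacks sugar, but still acts on the preparation. Hairs 4–6 fire more to it than hairs 1–3, and even nonstimulating sugars stop that firing above about 10 mM. A test sugar may thus remove spikes as it adds them. Its threshold can then come out too high, and the ranking may be blurred.

The pharmacologist can change controls, but water is our solvent, so we change hairs. Take sixteen bees and use hairs 1–3 in all of them. In hairs 4–6, water spikes cannot be told from those of the main sugar neuron, and their dependence on concentration defeats both blank subtraction and an additive position term. Apply water before each series, rest each hair for at least three minutes between contacts, and run a lactose series to see how any remaining background behaves.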